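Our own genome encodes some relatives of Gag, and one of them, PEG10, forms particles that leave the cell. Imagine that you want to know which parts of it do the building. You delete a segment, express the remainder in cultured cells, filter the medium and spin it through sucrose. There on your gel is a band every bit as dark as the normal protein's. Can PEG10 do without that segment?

You can't tell yet, because a centrifuge also collects scraps of protein-laden membrane. Defective Gag can give a handsome band without making recognizable particles, perhaps by that route. Whether your PEG10 mutant does so is something you must check. Fix the producing cells, cut thin sections and put them in the electron microscope, alongside normal-protein and empty-vector controls. Look for shells matching the normal ones. If you see only dense patches, examine the pellet too. You may call the segment dispensable when you have seen particles made without it.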